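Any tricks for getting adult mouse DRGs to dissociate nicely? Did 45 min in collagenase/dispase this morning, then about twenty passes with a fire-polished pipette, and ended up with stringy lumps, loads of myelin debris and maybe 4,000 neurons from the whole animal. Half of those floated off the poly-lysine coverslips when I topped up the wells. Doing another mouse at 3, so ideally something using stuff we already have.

My best bet is underdigestion, which leaves you tearing cells apart during trituration, and the released DNA makes the stringy lumps. At 3, trim the roots and nerve off each ganglion as closely as you can, since they supply most of the myelin. Digest for 60 to 90 minutes at 37°C in fresh enzyme, around 2 mg/ml collagenase and 2.5 mg/ml dispase, flicking every 15 minutes. If the ganglia still resist the first few passes, give them 5 to 10 minutes in 0.05% trypsin and quench with serum.

Triturate in 1 ml of medium, with 50 to 100 µg/ml DNase I if you have it. Pre-wet the pipettes with serum or BSA so neurons don't stick, and check that polishing hasn't left the opening too narrow. Do five to eight gentle passes without bubbles, let the chunks settle and collect the cloudy supernatant. Add fresh medium and repeat on what's left, so freed neurons are spared further shearing.

For the myelin, layer the suspension over 2 to 3 ml of 15% BSA in medium and spin at about 300 g for 10 minutes with the brake low. The neurons pellet, so remove the debris at the interface first, then the rest. Without BSA, two washes at about 100 g for three minutes will help. A whole mouse should give tens of thousands of neurons, so keep the discarded fractions until you've counted and check them if you're short.

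Start the coverslips now. Rinse the poly-lysine well and, if there's laminin around, add 10 to 20 µg/ml for one to two hours at 37°C without letting it dry. Dilute Matrigel also works. Plate in a 50 µl drop, allow one to two hours in a humid incubator, then run warm medium slowly down the wall. With poly-lysine alone, give them the full two hours.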